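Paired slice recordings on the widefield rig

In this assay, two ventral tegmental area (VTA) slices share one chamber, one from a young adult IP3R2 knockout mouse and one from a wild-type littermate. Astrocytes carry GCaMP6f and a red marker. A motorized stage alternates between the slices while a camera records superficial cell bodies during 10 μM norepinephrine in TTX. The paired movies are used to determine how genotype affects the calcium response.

1. Validate wild-type slices before running pairs. Nearly all somata can respond, yet this varies between laboratories without explanation. If none do, check the setup with hippocampal astrocytes and withhold judgment on genotype.
2. Draw regions in the red channel, so that activity does not determine which cells are included.
3. Convert traces to (F − F0)/F0, taking F0 before drug arrival. Continuously updated baselines can remove slow, steady signals.
4. Analyze one minute from the moment each field rises two standard deviations above its baseline mean, because activity declines afterward.
5. Record the fraction of somata crossing four standard deviations, but never report it alone. Most VTA knockout somata may cross too, making the genotypes look alike.
6. Base the comparison on maximum amplitude, integrated area and waveform. Plan for knockouts reaching roughly a third of the height and half the area, with a plateau replacing large oscillations. Skip peak counting, which is unreliable on plateaus.
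7. Check these expectations against your first pairs, since they have little independent confirmation and may not transfer to this rig.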